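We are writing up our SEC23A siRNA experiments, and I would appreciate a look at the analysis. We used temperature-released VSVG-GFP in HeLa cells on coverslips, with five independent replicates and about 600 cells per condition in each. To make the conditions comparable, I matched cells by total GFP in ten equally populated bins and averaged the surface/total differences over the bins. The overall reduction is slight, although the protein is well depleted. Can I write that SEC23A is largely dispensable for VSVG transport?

Hold that sentence until you have undone the final averaging. Matching makes the conditions comparable, but combining bins lets eight modestly loaded ones swamp the two where export is most likely to be limiting. Inhibition can be around threefold greater in bright cells, probably because SEC23B suffices only at lighter loads. Support for that size is limited, so check it in your data.

Keep every healthy, unsaturated, GFP-positive cell. Before comparing further, fix three classes from each replicate's control distribution, such as deciles one to four, five to eight, and nine to ten. Apply those limits to both conditions and make the brightest class primary.

Within each class and replicate, take median background-corrected surface/total and divide knockdown by control to obtain R. Present three inhibition values, each 100 × (1 − R). Test log R against zero across replicates, then test log R(high) − log R(low) likewise.

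Finally, plot transport against GFP, vary the cutoff and confirm similar expression within classes. If the curves diverge, write that SEC23A supports efficient transport at high VSVG load. Endogenous cargo would need its own test.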